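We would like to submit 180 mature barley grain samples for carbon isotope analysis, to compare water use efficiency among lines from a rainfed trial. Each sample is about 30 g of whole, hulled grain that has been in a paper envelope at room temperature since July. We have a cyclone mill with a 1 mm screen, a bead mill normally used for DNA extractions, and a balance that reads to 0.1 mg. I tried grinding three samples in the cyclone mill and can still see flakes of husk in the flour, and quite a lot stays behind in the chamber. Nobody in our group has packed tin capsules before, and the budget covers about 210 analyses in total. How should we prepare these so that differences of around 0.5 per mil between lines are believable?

Grind in two stages, using the cyclone mill for the whole sample and the bead mill for a subsample. Husk differs isotopically from endosperm, so stray flakes matter in a capsule holding only a few milligrams.

- Dry the grain at 60 °C for 48 hours. Storage in envelopes will have done no harm.

- Cyclone mill all 30 g, brush the chamber residue into the flour and mix well. Don't sieve out the husk. Vacuum and brush the mill between samples.

- Bead mill about 200 mg, taken from several spots, in a 2 mL tube with two steel beads of 4 to 5 mm. Start with two 2-minute runs at 25 to 30 Hz, repeating until no flakes show. Use sturdy tubes or steel jars, since plastic shavings add carbon. Redry and store over desiccant.

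- Ask the lab for its target weight, usually 1 to 3 mg. Your balance is adequate at around 2 mg because the isotope ratio doesn't require an exact weight, though accurate percent carbon needs a microbalance.

- Weigh into 5 × 9 mm tin capsules, fold them shut with clean forceps and squeeze into tight balls. Practice on ten, dropping each onto clean foil to check for leaks. Ship in randomized order in a mapped 96-well plate, covered so capsules can't jump wells.

Before grinding everything, send five samples in triplicate, bead milling each subsample separately. A standard deviation within samples of about 0.15 per mil or less is good. Above 0.2, grind longer. That pilot uses ten spare analyses, leaving twelve for blind duplicates and eight for reruns. If the husk won't break down, ask the lab to quote for ball milling and packing.

Field variation will probably set your limit, so keep replicate plots separate. With a plot standard deviation of 0.3 per mil and three replicates, the least significant difference is about 0.5, making your target borderline for individual pairs of lines.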